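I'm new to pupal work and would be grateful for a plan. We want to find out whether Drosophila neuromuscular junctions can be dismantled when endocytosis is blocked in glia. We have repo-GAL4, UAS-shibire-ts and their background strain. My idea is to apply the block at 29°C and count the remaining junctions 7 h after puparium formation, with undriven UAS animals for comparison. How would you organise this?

The most important change is to include pupae carrying only the driver in your very first experiment. At your time and temperature, a single copy of repo-GAL4 leaves half or more of muscle 4 junctions undismantled. Undriven UAS animals look close to normal, so most of the gap you planned to measure can be there without any block. If you choose another muscle, measure the baseline there too.

1. Start three crosses together: repo-GAL4 × UAS-shibire-ts, repo-GAL4 × background, and UAS-shibire-ts × the same background.

2. Keep them all at 18°C. Pick white pupae, transfer them to 29°C, and dissect at 7 h.

3. Score several animals per genotype without knowing which is which, recording the proportion of junctions remaining in each.

4. Compare the two controls before interpreting shibire. If both show similarly little arrest, carry on with the driver. If both show a lot, revisit your staging and scoring. If the driver-only group is clearly higher, you have detected the baseline problem, though you have not learned its cause.

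5. Attribute to shibire only the arrest above the driver-only level, and show both controls. A rise from a high baseline to 100% leaves room for a glial role, but the scale runs out before you can tell how large it is.

6. If there is too little room for an effect, collect a series of ages through head eversion. Record gas bubble formation and head eversion as you go. This addresses the untested possibility that driver pupae are simply developmentally younger at the same hour.

7. If the driver's extra arrest disappears when stages are matched, compare all genotypes by stage, including the shibire group.

8. If it persists, try backcrossing the driver or using a different glial one. Neither has been shown to solve this, so repeat the driver-only cross with the new stock and judge shibire against that new baseline.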